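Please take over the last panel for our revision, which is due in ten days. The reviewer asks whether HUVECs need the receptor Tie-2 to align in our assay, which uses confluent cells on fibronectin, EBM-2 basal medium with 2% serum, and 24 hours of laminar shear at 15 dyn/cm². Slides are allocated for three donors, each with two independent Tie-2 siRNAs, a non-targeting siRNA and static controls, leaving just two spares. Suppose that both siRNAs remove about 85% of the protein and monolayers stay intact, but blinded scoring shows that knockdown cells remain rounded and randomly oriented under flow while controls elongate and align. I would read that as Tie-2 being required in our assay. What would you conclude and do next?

The reviewer asks about necessity in this particular assay, so a competing explanation matters only if it would produce the same images while Tie-2 was dispensable.

An off-target effect could do that, but two independent siRNAs would have to share it across three donors while the non-targeting control did not. That is unlikely, and a rescue attempted on two spare slides in ten days would add little. The remaining 15% of protein would have complicated a negative result, but it does not undermine a clear loss of alignment. Inadequate shear or duration is excluded by the aligned controls, and blinding deals with scoring bias.

A more serious possibility comes from known Tie-2 biology: the receptor supports endothelial survival, and basal medium with 2% serum is fairly lean. Knockdown cells might detach under flow, leaving a sparse layer that aligns poorly. However, the monolayers stay intact, which argues against substantial cell loss, and the static controls already show whether knockdown changes shape without flow. A subtler defect in cytoskeletal remodelling remains possible, but that would explain why the cells need Tie-2 without contradicting the requirement.

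The absence of added angiopoietin does not defeat the reading either. Serum may supply some ligand, HUVECs are known to make angiopoietin-2, and the experiment makes no assumption about how the receptor is activated. Likewise, richer medium or another matrix might bypass the requirement, but either would be a different assay from the one in question. These distinctions would matter for a claim that Tie-2 senses shear directly, which is not being made.

The proposed reading therefore holds with good confidence, and no further experiment is needed. Complete the allocated design and keep the spares for technical failures. Assemble the panel from the static and flow images, the protein knockdown, and the blinded scores shown by donor and siRNA. If the results are as supposed, submit with the statement that Tie-2 is required for HUVEC elongation and alignment after 24 hours at 15 dyn/cm² under these culture conditions.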